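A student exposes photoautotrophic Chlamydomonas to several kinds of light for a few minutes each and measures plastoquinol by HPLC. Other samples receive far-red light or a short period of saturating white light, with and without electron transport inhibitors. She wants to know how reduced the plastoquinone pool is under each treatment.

**1. How should she obtain the measurements?**

She should collect 10–15 million cells per glass-fiber filter, illuminate them there, and grind them in dry-ice-cold ethyl acetate with the treatment light still on.

The reduced reference receives 30 seconds of white light at 2,000 µmol photons m⁻² s⁻¹, checked against a sample given 5 µM DBMIB one minute beforehand. The oxidized reference receives ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹, checked with 20 µM DCMU.

She splits each extract and fully reduces one aliquot with 5 mM NaBH₄. The untreated plastoquinol signal divided by the treated signal is F, the reduced fraction of total plastoquinone.

**2. If DBMIB confirms the reduced reference, is that the highest possible F?**

No. Agreement supports saturation of the rapidly accessible pool only. Brief saturation may reduce roughly half the total, whereas five minutes of moderate light can reduce around two-thirds. Plastoquinol probably exchanges with stored plastoquinone, although this has not been observed directly. Treating the reference as a maximum would hide real reduction.

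**3. What should she report and check?**

She should report F first, with both references and each light's spectrum, intensity and duration. Next comes the index 100 × (F − F_ox)/(F_red − F_ox). Values above 100% must be kept as they are. The index is not a literal thylakoid redox percentage, and exchange could affect lower values too.

She should compare equal durations and propagate reference uncertainty, since the denominator is only about 0.3. If samples overshoot, a time course with total plastoquinone per cell tests for recruitment or synthesis. Two-hour dark incubations, aerated and anoxic, check the oxidized and reduced references respectively. The fluorescence parameter qL is unsuitable because it can stay high despite strong reduction. Each strain and growth condition needs its own calibration.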